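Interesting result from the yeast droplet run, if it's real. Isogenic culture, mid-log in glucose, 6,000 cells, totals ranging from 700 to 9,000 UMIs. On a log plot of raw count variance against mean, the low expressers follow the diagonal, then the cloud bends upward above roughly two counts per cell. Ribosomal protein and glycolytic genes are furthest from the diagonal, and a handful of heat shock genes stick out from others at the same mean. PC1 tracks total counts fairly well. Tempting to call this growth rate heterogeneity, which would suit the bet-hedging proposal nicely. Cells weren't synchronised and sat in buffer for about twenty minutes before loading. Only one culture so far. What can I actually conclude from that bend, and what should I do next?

The bend alone tells you only that raw counts are more variable than Poisson, which is expected when totals span thirteenfold. Variance is roughly the mean plus the mean squared times the squared CV of cell totals, so abundant genes leave the diagonal first. A CV near 0.7 would put the bend at two counts without any regulation. Ribosomal and glycolytic genes are your most abundant, and PC1 tracking totals fits the same explanation. Those totals mix capture efficiency, cell size and doublets.

Test this by simulating multinomial counts from the pooled expression profile, keeping each cell's observed total, and overlaying the plot. Droplet noise is close to Poisson once totals are accounted for, so compute Poisson Pearson residuals on the real data. Fitting a curve to the bend could absorb real heterogeneity. This baseline may not hold everywhere, so check that low expressers have residual variance near 1, and discount slight excesses in abundant genes. Growth heterogeneity predicts that ribosomal protein and ribosome biogenesis genes still covary, opposite to the environmental stress response, within cell cycle stages and depth bins.

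The heat shock genes are your better lead, because they exceed others at the same mean. However, twenty minutes in buffer is ample to induce them. Repeat with three independent cultures, fixing immediately at harvest, with a buffer-held aliquot of each for comparison.

If the subpopulation survives that, sort high and low cells using a reporter such as Hsp12 or Tsl1 tagged with GFP. Bet-hedging needs slower growth, better stress survival and reversibility on regrowth. For the proposal, call it preliminary evidence of variable stress gene expression.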